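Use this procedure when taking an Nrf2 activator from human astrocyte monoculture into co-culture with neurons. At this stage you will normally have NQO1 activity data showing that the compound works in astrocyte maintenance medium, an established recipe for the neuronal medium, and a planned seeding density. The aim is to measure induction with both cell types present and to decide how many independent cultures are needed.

1. Seed astrocytes alone at the planned density in maintenance medium, your neuronal medium and Neurobasal/B-27, for the planned duration. Recipes built on Advanced DMEM/F12 can elevate Nrf2 even without neurons, cAMP or GDNF, leaving Keap1-directed activators with roughly no effect.
2. Give each condition vehicle or 40 µM dimethyl fumarate, and read NQO1 about 30 hours later. Check linearity, since an assay limit can mimic a biological ceiling.
3. Divide each vehicle value by the maintenance vehicle value, then each treated value by its own vehicle value. The first ratio reveals the baseline shift that the customary second ratio conceals.
4. If the baseline is high and induction is near 1-fold, compare Nrf2 siRNA with non-targeting siRNA, because other pathways also regulate NQO1.
5. Change a saturating base first, starting with Neurobasal/B-27. The responsible ingredient is unknown, the usual supplements have not been implicated, and replication cannot create room for a response.
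6. Take a medium with a low baseline and intact induction into co-culture, and verify differentiation and drug response. Support for Neurobasal/B-27 is thin and limited to astrocytes alone in a KCl-supplemented formulation.
7. Set replicate numbers last, so that they reflect the effect and variance in the final conditions.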